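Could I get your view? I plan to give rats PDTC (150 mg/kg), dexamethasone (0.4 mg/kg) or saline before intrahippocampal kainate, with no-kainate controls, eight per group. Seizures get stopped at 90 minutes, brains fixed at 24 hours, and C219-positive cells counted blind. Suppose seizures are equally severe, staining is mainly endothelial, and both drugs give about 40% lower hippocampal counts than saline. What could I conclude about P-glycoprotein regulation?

Let me think about what could lower those counts. Milder seizures would, but yours are equally severe and stopped at the same time. Could the drugs simply leave fewer cells to stain? Kainate certainly kills hippocampal neurons, but your signal is mainly endothelial, and capillaries largely survive the first day. Both drugs would have to destroy something like 40% of the positive endothelium beyond any loss with saline, within 24 hours. That would be gross vascular damage, which is implausible for two different anti-inflammatory treatments, especially as dexamethasone tends to stabilize the barrier. It is far more likely that the cells are still there and fewer exceed your detection threshold.

Your no-kainate animals will show how much of the saline count is seizure-induced. The drugs share an ability to inhibit NF-κB, which makes that pathway a reasonable candidate, although neither is selective enough to prove it.

Provided kainate raises counts above those controls, you could conclude that both drugs blunt seizure-induced endothelial P-glycoprotein expression without reducing seizure severity, consistent with regulation by inflammatory signalling.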